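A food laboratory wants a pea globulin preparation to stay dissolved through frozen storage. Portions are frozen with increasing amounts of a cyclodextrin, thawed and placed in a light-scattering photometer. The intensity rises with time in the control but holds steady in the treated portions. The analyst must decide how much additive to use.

Picking the lowest dose with zero slope confuses arrested growth with rescue. Scattering is roughly I = Σnᵢsᵢ, where nᵢ counts particles of each size and sᵢ, the signal per particle, is far greater for aggregates. Freezing alters these counts before recording begins. If they then stay fixed, dI/dt = 0 whether almost none or almost all of the protein is insoluble.

Recovery therefore needs a mass measurement. Centrifuge out the aggregates. Supernatant absorbance A is proportional to dissolved protein, and never-frozen absorbance A₀ to the total, so loss is 1 − A/A₀. Choose the dose that brings this to zero, testing far beyond the flattening dose.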